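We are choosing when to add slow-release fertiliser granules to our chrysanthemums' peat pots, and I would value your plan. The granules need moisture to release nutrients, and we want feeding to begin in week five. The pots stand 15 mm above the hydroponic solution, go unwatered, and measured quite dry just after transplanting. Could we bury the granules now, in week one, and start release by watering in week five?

Hold the granules back until week five, because the peat may wet itself sooner. Once three or more roots cling together across that gap, they can wick it above 70% water by volume, starting release early in some pots. Before dosing, inspect without lifting and mark pots as unconnected, separately rooted or bundled. Oven-dry spares from each category; percent water is 100 × grams lost / pot volume in cubic centimetres. Balance treatments across categories, since release may differ. The timing of wetting is poorly known, so check the roots weekly.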